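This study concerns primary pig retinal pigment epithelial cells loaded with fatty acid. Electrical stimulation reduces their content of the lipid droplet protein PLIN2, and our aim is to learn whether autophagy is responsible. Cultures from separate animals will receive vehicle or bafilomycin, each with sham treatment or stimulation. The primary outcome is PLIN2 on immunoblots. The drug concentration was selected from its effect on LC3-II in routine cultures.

Inhibitor validation will precede the PLIN2 analysis, because stimulation can largely abolish the LC3-II accumulation seen in routine cultures. Support for this concern is slim and comes from other cells. Drug exposure will be continuous, and all arms will be collected immediately when stimulation finishes, before any rebound. Provided bafilomycin raises loading-normalized LC3-II under sham, we will calculate R = (stimulated drug − stimulated vehicle)/(sham drug − sham vehicle). If R lies well below one relative to replicate variation, we will report the block as unverified and persistent PLIN2 loss as inconclusive about autophagy.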